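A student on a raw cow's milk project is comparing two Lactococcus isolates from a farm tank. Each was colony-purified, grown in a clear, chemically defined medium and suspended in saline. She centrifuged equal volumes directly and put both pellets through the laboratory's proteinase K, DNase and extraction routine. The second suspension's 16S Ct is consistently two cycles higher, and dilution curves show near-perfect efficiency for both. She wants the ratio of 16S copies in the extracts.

Spinning directly and converting Ct to copies can mislead with raw milk, where casein clots in the pellet and depresses signal after host depletion unless EDTA goes in first. These cells, however, came from defined medium and saline, so there was no casein to clot. The ordinary derivation applies. Starting with N copies, amplification at efficiency E reaches a fixed threshold T when T = N(1 + E)^Ct. Equating thresholds gives N₁/N₂ = (1 + E)^(Ct₂ − Ct₁) = 2² = 4. She should keep her preparation and report about four times as many copies in the first extract.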